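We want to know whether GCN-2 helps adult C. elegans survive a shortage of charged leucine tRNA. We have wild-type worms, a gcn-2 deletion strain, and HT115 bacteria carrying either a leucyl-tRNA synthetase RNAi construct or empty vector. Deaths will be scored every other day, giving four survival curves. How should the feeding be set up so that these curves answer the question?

Consider what determines each curve. IPTG drives double-stranded RNA production, which lowers synthetase activity. Define each genotype's loss as L = 1 − (mean lifespan on RNAi / mean lifespan on empty vector). The signal is L(mutant) − L(wild type).

With negligible silencing, both losses approach zero. With partial silencing, wild type can compensate through GCN-2, so a gap opens. With severe silencing, compensation probably cannot replace the missing enzyme, and the losses converge again. The signal therefore peaks at intermediate knockdown, which the customary 1 mM IPTG may overshoot.

It follows that induction must be titrated:

1. Pilot cultures at 0.1, 0.25 and 1 mM IPTG, holding induction time and density constant. Initially match the plates to the cultures.
2. Feed from late L4, and select a dose costing wild type roughly 15–20% of its lifespan.
3. Run both genotypes with identically induced vector controls, then compare L and apply a log-rank test to the treated groups.
4. Confirm similar knockdown by qRT-PCR.

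This argument does not locate the peak, and few doses have been tested, so carry two forward if possible.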